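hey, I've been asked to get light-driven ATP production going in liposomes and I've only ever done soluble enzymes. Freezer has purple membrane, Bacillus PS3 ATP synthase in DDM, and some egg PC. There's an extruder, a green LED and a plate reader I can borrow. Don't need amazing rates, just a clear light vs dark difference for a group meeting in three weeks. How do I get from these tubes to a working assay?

Put both proteins into preformed liposomes using detergent, remove it with Bio-Beads, then illuminate and measure ATP in timed samples. You'll also need Triton X-100, Bio-Beads SM-2, high-purity ADP, a luciferase kit and an uncoupler such as CCCP. I'd start with these conditions.

1. Solubilise the purple membrane at about 1 mg/mL in 1 to 2% Triton, overnight or longer in the dark at room temperature. Spin hard and keep the purple supernatant, your bacteriorhodopsin.
2. Dry 10 mg of egg PC under nitrogen, then under vacuum for two hours. Hydrate in 1 mL of 20 mM HEPES, 50 mM KCl and 5 mM magnesium chloride, pH 7.5. Extrude 21 times at 100 or 200 nm.
3. Combine 5 mg of lipid, 250 µg of bacteriorhodopsin and 50 µg of synthase in 1 mL, with about 5 mg of Triton in total, counting carryover. Mix gently for 30 minutes.
4. Add 80 mg of washed, wet Bio-Beads hourly for three hours at room temperature, then a fresh portion overnight at 4 °C. Pipette off the vesicles and refrigerate them.
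5. Dilute tenfold into buffer containing 0.2 mM ADP and 5 mM phosphate. Illuminate closely in a water bath at 37 to 40 °C, since PS3 is sluggish when cool. Include a foil-wrapped tube and an illuminated one with 10 µM CCCP.
6. Sample every ten minutes for an hour, quench with acid, neutralise, and read in a white plate against identically treated ATP standards.

ATP should climb only in the light without CCCP. A high starting signal usually means ATP in your ADP, while a rise in the dark suggests adenylate kinase, which Ap5A inhibits.

If nothing happens, try more Bio-Beads first, since residual detergent leaks protons. Next suspect mixed bacteriorhodopsin orientation, as you need net inward pumping, and vary the Triton or try octyl glucoside. Order supplies today and aim for a first attempt within a week, leaving time for two more.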